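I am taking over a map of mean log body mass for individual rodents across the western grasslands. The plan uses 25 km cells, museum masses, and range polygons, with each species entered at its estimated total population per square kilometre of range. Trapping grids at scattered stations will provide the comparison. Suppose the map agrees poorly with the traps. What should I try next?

The calculation treats a broad average density as though it held everywhere. I would be accepting a very uncertain multiplier to avoid a bias whose size I haven't checked. Leaving abundance out shifts a mean only if common and rare kinds differ in the trait, whereas bad multipliers can shift it regardless.

A vole that swarms in one part of its range would get heavy weight throughout it. Cells where it barely occurs would be dragged toward vole size, and I might blame the polygons and spend months redrawing them.

For winter birds, counting each species once usually matches ground counts as well as population-based weighting, or better. I can only suspect that for rodents, since small species may really be more numerous here.

So my next attempt would give each of a cell's S species a weight of 1/S. Within each station, I'll correlate log abundance with log mass, as a strong relationship would warn against equal weights. Then I'll regress both maps on means weighted by effort-corrected captures at widely spaced, held-out stations, keeping the species sets identical. The population figures stay only if R² and slope show that they help.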